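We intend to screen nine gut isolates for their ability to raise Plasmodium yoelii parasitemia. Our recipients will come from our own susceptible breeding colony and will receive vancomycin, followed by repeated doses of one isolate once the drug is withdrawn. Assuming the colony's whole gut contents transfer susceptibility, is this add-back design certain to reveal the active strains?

Every parasitemia reading comes from an isolate, a recipient and a dosing schedule together. Thus a Bacteroides isolate can fail in germ-free mice yet restore susceptibility in vancomycin-treated mice from the susceptible colony. That procedure works in Charles River mice, but success in yours isn't assured.

To show restoration, you must first remove the trait. Untreated colony mates therefore define the target, and antibiotic-only mates define the baseline. Check that the latter stay resistant and that the drug depletes your candidates. If both hold, screen all nine, scoring each against that baseline.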